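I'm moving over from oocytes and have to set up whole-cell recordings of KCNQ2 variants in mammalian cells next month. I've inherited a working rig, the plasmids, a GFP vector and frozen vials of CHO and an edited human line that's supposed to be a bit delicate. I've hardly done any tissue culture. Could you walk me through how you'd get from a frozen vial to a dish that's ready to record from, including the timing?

Start with CHO, allowing two weeks, and borrow someone for your first hood session. Thaw quickly at 37°C, dilute into F-12 with 10% serum, spin at 200 g for 5 minutes, and resuspend into a T25 at 37°C with 5% CO2. Split about 1:10 at 80% confluence, at least twice, and freeze spares.

Transfect a 70% confluent 35 mm dish by lipofection with 1 µg KCNQ2 and 0.1 µg GFP. Next day, lift briefly with trypsin and plate sparsely on poly-lysine coverslips. Record isolated, moderately green cells about 48 hours after transfection, always alongside wild type. If currents are tiny, coexpress KCNQ3 at 1:1.

Once that works, try the human line with its owner's recommended medium, Accutase and minimal pipetting.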